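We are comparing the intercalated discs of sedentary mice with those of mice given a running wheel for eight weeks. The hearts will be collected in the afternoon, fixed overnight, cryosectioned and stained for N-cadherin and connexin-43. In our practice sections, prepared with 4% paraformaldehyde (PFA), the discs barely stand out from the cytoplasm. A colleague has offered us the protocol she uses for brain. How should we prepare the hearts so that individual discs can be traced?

A disc appears in an image because antibodies bind there more than in the surrounding cytoplasm. Contrast therefore depends on how many epitopes remain accessible after fixation. Overnight PFA crosslinks heavily and can hide them, whereas glyoxal probably leaves more exposed by crosslinking lightly.

It would seem to follow that any glyoxal recipe will help. However, brain and cell recipes contain acetic acid, which can cancel the benefit in heart. Even 0.8% can lower N-cadherin contrast about sixfold, and 9% glyoxal with 8% acetic acid also shrinks the muscle. Ethanol costs some contrast too. The starting point is therefore glyoxal alone in PBS.

1. The glyoxal is conserved on dilution, so stock volume = final volume × 3 ÷ stock percentage. For 50 mL of 3% fixative, mix 3.75 mL of 40% glyoxal with 46.25 mL PBS. Add no acid or ethanol.
2. Record the pH, and store the solution dark at 4°C for up to a month.
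3. Perfuse the left ventricle with PBS and then fixative. Immerse the heart overnight at 4°C.
4. Wash, cryoprotect overnight in 15% sucrose and overnight in 30%, then freeze and section.
5. Permeabilize for one hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20, then block and stain.
6. Draw intensity profiles across discs and divide peaks by valleys to estimate signal-to-noise. Connexin-43 should lie beside N-cadherin without overlapping it completely.
7. Check an eosin-stained section for widened gaps between fibers.

The evidence is limited, particularly for connexin-43, and does not separate acidity from acetate. Check your antibodies on spare hearts, adding acid and ethanol separately. Include both 15-minute and overnight PFA controls, because overnight PFA alone is too easy to beat. If acidified glyoxal only matches it, remove the acid before judging glyoxal.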